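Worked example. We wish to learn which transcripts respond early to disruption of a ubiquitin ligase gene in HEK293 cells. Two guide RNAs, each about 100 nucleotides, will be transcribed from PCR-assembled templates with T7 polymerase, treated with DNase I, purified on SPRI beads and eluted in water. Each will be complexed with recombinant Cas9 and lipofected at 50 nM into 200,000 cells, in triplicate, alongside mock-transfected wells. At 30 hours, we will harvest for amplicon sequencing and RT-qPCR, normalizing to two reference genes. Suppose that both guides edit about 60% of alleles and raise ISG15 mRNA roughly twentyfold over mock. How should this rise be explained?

Let's follow what the cell receives. T7 polymerase starts each guide with a 5′ triphosphate and can also make double-stranded by-products. DNase removes the template and the beads remove small contaminants, but neither removes these features. Within hours of lipofection, the cytoplasm therefore contains structured triphosphate RNA, which RIG-I reads as viral. Signaling through MAVS and IRF3 induces interferon and ISG15, which can easily remain high at 30 hours. Our mock wells never meet this RNA.

Could Cas9 hide it? Only partly, since some guide remains unbound or is released, and 50 nM is a generous dose for such a sensitive pathway. HEK293 cells can mount this response, and twentyfold is well within its reach. Agreement between the guides offers no reassurance, because they share the same chemistry.

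Now let's give the ligase its turn. Some ligases do restrain interferon signaling, but the cell must first cut and repair the gene, then lose its existing mRNA and protein. With 60% of alleles edited, some in frame, many cells still have a working copy. Any early consequence of ligase loss will be appearing in cells already in an antiviral state.

We should therefore explain the rise as most likely innate sensing of the transcribed guides, and we cannot credit it to the ligase. A non-targeting guide made identically should reproduce it. We should repeat with synthetic guides, or phosphatase-treated and repurified ones, alongside a control that cuts a neutral locus. Only a rise that persists specifically with ligase targeting would implicate the gene.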